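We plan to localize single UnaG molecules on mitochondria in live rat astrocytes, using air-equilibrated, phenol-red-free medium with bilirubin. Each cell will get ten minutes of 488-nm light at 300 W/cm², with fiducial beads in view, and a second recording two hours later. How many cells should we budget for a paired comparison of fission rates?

Drift is the usual concern in long recordings, but your beads let you correct it. I would look instead at reusing a specimen after strong illumination in air. Light-driven oxidation can cut a label's emission short, and its reactive products probably injure the surrounding cell, so the first measurement changes what the second finds.

Here UnaG's bilirubin is being oxidized, and the injury would show as stalled mitochondria. Unprotected Cos7 cells freeze under prolonged light at this intensity, and I suspect astrocytes would too. You could report declining fission that your laser caused, however many cells you included.

Before fixing the number, pilot an oxygen scavenger together with bilirubin. UnaG keeps blinking, switches off about five times more slowly and gives more photons per event. Use phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8 and 2% glucose. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin, and restore growth medium between recordings. Cos7 cells survive over three hours after such exposures, but astrocytes need their own check. Follow movement and viability in lit and unlit cells, include some in ordinary medium in case oxygen removal itself alters fission, and size the experiment from that pilot.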